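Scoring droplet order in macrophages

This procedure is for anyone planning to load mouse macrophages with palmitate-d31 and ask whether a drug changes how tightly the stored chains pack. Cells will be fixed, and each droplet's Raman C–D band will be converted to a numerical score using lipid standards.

1. Dry DOPC/DPPC-d62 phospholipid mixtures at ratios of 0–8. These span nearly all band shapes in fixed HeLa cells, whose palmitate-loaded droplets resemble almost pure DPPC-d62.
2. Do not rely on oleic/palmitic-d31 acid blends. Their spectra respond to ratio yet miss those ordered droplets.
3. Overlay droplets from your most saturated and most unsaturated treatments at your imaging temperature, since macrophages need not behave like HeLa.
4. If both match closely, score against the phospholipids, and log droplets beyond either end as out of range.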